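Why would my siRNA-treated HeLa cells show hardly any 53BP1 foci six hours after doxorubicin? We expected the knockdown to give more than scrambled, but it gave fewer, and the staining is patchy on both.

My best bet is a staining problem, because the scrambled control is patchy too, so I wouldn't trust the difference yet. Uneven permeabilization, drying and poor antibody coverage are the usual causes. Use cells at 50 to 70% confluence, fix in 4% paraformaldehyde for 10 to 15 minutes, permeabilize in 0.5% Triton X-100 for 10 minutes, and block in 3% BSA. Keep the coverslips fully covered in a humid chamber during antibody steps.

Next comes the doxorubicin dose. Around 1 µM and above, it can evict histones and blunt damage signaling, and its own nuclear fluorescence can obscure foci, especially in the red channel. Try 0.1, 0.25 and 0.5 µM for one hour, wash out, and fix one and six hours later. Use a far-red secondary and include a treated coverslip without primary.

The knockdown could also be reducing the damage. Slowly cycling or G1-arrested cells have less topoisomerase IIα and get fewer breaks from doxorubicin, which an EdU pulse will help you spot. If both transfections look unhealthy, reduce the lipid and use about 10 nM siRNA. Finally, your target may really be needed for 53BP1 recruitment.

To separate these in one experiment, co-stain γH2AX and 53BP1 in untransfected, scrambled and knockdown cells, with and without drug. If both stains are patchy in the same areas, suspect handling. If only untransfected cells stain well, suspect the transfection. With clean controls, a drop in both markers suggests less damage or weaker upstream signaling, whereas strong γH2AX without 53BP1 foci suggests failed recruitment. Confirm that with a second siRNA and a western for your target and 53BP1. If both markers drop, run neutral comets at a dose that gives clear tails in scrambled cells before concluding that there are fewer breaks. The two markers share a pathway, so they can fall together while breaks remain.

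If doxorubicin stays messy, give 2 Gy of X-rays and fix an hour later. That produces breaks regardless of cell cycle stage and adds no fluorescence.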